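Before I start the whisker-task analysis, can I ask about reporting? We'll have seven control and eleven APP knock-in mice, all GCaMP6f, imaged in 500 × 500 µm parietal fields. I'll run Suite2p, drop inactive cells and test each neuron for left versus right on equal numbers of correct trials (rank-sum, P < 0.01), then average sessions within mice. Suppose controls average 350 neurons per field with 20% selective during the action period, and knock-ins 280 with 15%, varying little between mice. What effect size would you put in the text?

Let's put both calculations on the board. Going from 20% to 15% is a drop of 5 percentage points, or 25% in relative terms. In counts, we go from about 70 selective neurons per field to 42, a 40% drop.

Which one describes selectivity? The count also reflects having 20% fewer active cells, which could come from silencing, cell loss or detection. The fraction separates that out, provided we name active neurons as our denominator.

Could the test itself create the gap? Fewer correct trials in knock-ins would reduce power, but using equal trial numbers handles that as long as we hold the number fixed across mice. False positives contribute roughly 1% in each group, and subtracting them gives 19% versus 14%, essentially the same effect.

So we write: "The proportion of active parietal neurons selective for side during the action period was 15% in APP knock-in mice versus 20% in controls, a decrease of 5 percentage points (25% relative; 11 and 7 mice, respectively)." We add a confidence interval from the per-mouse values and report the 280 versus 350 active neurons per field separately.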